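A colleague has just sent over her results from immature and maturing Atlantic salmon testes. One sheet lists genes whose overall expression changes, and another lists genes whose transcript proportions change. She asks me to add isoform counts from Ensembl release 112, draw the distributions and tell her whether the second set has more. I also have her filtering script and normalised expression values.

Before joining anything to her sheets, I want a tally of distinct transcripts for the entire annotation. I expect it to break off at ten in this release. That looks imposed, though I have no confirmation, and another annotation could show me whether the same genes run higher.

Assuming the break is there, a ten is only a minimum. Averaging it as exact would probably make her sets look too alike. I'll name the last bar "10+", quote each set's fraction there, and drop those genes from every mean, backgrounds included. The resulting figures will be lower, possibly no less biased, and valid only for counts up to nine. Her expression results keep all their genes.

Proportions cannot change in a single-isoform gene, so her second sheet has a head start. I'll use her script to give each sheet a background of equally eligible genes.

Then I'll do two permutation Wilcoxon runs, stratified by expression, one lacking the tens and one with them sharing top rank. If they disagree, she needs to hear that the uncertain genes drive the answer.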